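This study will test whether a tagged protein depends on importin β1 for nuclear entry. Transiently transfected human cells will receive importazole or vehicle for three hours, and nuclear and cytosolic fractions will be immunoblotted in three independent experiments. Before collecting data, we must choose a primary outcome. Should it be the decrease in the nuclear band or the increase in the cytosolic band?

Neither outcome is adequate alone. Under these conditions importazole can weaken both bands, through a mechanism that remains unknown. Nuclear loss could therefore overstate a defect, while requiring cytosolic gain could hide one. Our primary outcome will compare the two proportional changes.

1. We will express a non-nuclear protein bearing the same tag in parallel cultures, to gauge nuclear background and expose any general decline.

2. Both sets of cultures will receive drug or vehicle 16 hours after transfection. Our provisional dose is 50 µM, which may be toxic.

3. At harvest, we will count viable cells and quantify both constructs in whole lysate against a total-protein stain. The decline occurs with certain Flag-tagged bacterial proteins in HeLa cells, but results differ between labs, and totals can look unchanged or rise with other proteins, lower doses and longer exposures. The control also may not follow our protein. If totals or viability drop sharply, we will first try less drug or less time.

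4. We will define N as nuclear tag over lamin A, and C as cytosolic tag over GAPDH.

5. For each experiment, we will calculate R = (N_drug / N_vehicle) / (C_drug / C_vehicle). This cancels a uniform decline but leaves any compartment-specific one. We will not rely on R where nuclear signal approaches background.

6. For support without the drug, we may co-immunoprecipitate importin β1 and image mutants that bind it poorly.

The whole-lysate results will determine the interpretation. With unchanged totals and clean fractions, we will read a nuclear decrease and cytosolic increase as redistribution. If our protein's total rises or diverges from the control's, we will normalize to its own total and seek confirmation by imaging. If both totals decrease similarly, we will infer impaired import only when R is reproducibly below one and the control shows no similar nuclear loss.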